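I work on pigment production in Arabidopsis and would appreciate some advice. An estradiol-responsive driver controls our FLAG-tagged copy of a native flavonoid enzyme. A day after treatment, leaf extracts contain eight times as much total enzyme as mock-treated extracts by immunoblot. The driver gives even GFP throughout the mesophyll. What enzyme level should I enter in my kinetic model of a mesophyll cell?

That depends mostly on what share of cells accumulate the enzyme, which GFP cannot tell you. The two proteins may differ in synthesis and turnover from cell to cell. The evidence for this concern is narrow and comes from flies, so test your own leaves.

Immunolabel FLAG in treated and mock sections, matching the extracts for leaf age, estradiol dose and timing. Count cells by a separate DNA dye, subtract background including autofluorescence, and avoid saturated pixels. If the mesophyll rises uniformly, enter about eight times baseline.

If it splits, threshold against the mock sections and determine each plant's positive share, f. For similar cells with unchanged negatives, enter 1 + (8 − 1)/f times baseline for positives. Half responding would mean 15-fold. Faint induction among negatives inflates this estimate, and unresponsive veins or epidermis in the extract deflate it. Try several thresholds and bootstrap across plants.

Finally, simulate positive and negative cells separately and weight their fluxes by abundance, since enzyme-rich cells may run short of substrate.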